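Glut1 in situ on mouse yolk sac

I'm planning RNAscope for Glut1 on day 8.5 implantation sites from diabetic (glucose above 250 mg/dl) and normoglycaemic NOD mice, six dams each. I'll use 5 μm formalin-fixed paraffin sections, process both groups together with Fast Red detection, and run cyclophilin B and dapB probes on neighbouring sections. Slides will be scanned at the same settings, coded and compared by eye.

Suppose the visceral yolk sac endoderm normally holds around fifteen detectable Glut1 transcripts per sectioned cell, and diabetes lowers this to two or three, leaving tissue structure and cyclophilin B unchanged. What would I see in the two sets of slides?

The main thing to weigh is whether amplified staining, judged by eye, could flatten the difference. RNAscope turns each detected transcript into roughly one dot, so amplification mainly affects dot size, while abundance sets dot number. Fast Red dots may partly merge at fifteen per cell, but hiding a five- to sevenfold drop would require those cells to resemble cells with two or three isolated spots. That is very unlikely with shared processing and scanning.

Fast Red also relies on alkaline phosphatase, which implantation sites contain. However, paraffin processing and heated retrieval largely inactivate the endogenous enzyme, and any background strong enough to obscure dots would show on your dapB sections.

You should therefore see an obvious difference on the coded slides. In normoglycaemic sites, the visceral yolk sac endoderm will be densely speckled red, with around fifteen dots per cell and some small clusters. In diabetic sites, the same intact layer will show mostly counterstain, with two or three dots per cell and none in some cells. Individual dots should look about equally intense in both groups, cyclophilin B should match, and dapB should be essentially blank.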